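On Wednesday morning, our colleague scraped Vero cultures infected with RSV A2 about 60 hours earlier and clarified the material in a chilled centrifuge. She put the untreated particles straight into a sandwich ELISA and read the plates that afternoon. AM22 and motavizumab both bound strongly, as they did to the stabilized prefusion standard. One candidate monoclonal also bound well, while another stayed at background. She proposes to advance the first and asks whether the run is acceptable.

A hasty verdict would wrongly reject this run because the virus was unfixed. Untreated A2 does lose prefusion F after sonication or days in the refrigerator, and prefusion-specific antibodies can then look like nonbinders. Her particles, however, were gently harvested and assayed the same day, and strong AM22 binding confirms that prefusion F was present. Fixation would be needed only if the antigen had to keep. Accept the ordinary reading that the first candidate binds this preparation and the second shows no detectable binding. She can advance the first after routine replication.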